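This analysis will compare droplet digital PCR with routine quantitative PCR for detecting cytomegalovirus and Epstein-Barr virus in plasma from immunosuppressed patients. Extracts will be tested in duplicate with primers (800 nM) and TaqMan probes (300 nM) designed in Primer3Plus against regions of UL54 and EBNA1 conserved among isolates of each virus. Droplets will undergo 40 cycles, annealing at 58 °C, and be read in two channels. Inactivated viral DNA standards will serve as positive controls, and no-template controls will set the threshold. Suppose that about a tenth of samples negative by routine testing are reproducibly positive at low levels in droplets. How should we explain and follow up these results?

I start with viral DNA in plasma, often scarce and fragmented. Extraction loses some, and only part of the eluate reaches each well. A few surviving copies, especially with residual inhibitor, can miss a quantitative PCR cutoff yet still light individual droplets. Shorter amplicons or greater input would widen that advantage.

Could co-extracted DNA from another herpesvirus supply the signal? It would need to match both primers and the probe at 58 °C. EBNA1 has no close counterpart in other human herpesviruses, and their polymerase genes differ substantially from UL54 in nucleotide sequence, so I think that unlikely.

At readout, I wonder whether plasma extracts produce stray droplets above a threshold set on blanks. That could explain isolated single droplets, but hardly repeated, full-amplitude positives in the same tenth of samples.

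I would therefore explain these as real, low-level viral DNA near or below the routine assay's detection limit, which is plausible in immunosuppressed patients. I would confirm the background with extracted negative plasma, verify a subset with a second viral target, and review subsequent samples and clinical course. Low-level DNA alone does not establish disease or justify treatment, so I would watch for rising loads.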